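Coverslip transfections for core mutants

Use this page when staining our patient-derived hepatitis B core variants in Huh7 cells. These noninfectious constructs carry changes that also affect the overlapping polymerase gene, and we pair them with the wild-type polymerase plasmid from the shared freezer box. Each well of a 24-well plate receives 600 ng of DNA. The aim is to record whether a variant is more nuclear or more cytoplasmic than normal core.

1. Mix 75 ng of polymerase plasmid with 525 ng of core plasmid. Stay below 1:5, because adding more to reach every cell can suppress nuclear accumulation.
2. Include wells with empty vector replacing polymerase, because that limit is only a working guide.
3. Image wild type across several doses and times, because it can be nuclear early on or at low levels.
4. Match dose, fixation time and antibody between variants and wild type, because each can change the pattern.
5. Blot for core, because unequal expression can mimic a localization phenotype.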